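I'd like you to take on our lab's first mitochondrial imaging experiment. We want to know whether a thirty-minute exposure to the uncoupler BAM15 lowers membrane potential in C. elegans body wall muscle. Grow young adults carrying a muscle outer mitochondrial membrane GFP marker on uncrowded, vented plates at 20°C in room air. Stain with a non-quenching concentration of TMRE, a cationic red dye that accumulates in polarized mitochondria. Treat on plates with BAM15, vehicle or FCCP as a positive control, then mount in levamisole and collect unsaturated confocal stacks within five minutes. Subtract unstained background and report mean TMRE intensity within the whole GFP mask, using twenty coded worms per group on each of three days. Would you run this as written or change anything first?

The reported value is background-subtracted red intensity averaged over pixels selected by GFP. For it to track membrane potential, dye must reach the muscle, distribute according to voltage and fluoresce in proportion to its concentration, while the mask continues to identify mitochondria after they depolarize.

Loss of the mask would be the most damaging failure, because the most affected mitochondria would drop out of the measurement. Matrix markers depend on potential for import, and a mask drawn from TMRE would select only the bright survivors. Insertion into the outer membrane needs no potential, however, and the whole GFP mask is used. The muscle marker also excludes most of the bright intestinal signal. Fragmentation or swelling could alter the fraction of each pixel occupied by matrix, but that is unlikely to imitate the large loss expected from substantial uncoupling.

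Fluorescence could also part company with dye concentration, since quenched dye brightens as it leaves mitochondria. The non-quenching concentration and unsaturated acquisition address that relationship. An uncoupler might suppress feeding and thus dye intake, but staining precedes treatment, so the groups start with comparable loads. Subsequent leakage unrelated to treatment is represented in the vehicle group.

The control animals could lose potential before being measured, shrinking the difference. Oxygen shortage is the plausible route, yet growth and treatment take place on plates in air, and time under the coverslip is limited to five minutes. Levamisole excites muscle and may shift the signal somewhat, but exposure is brief and shared by all groups. Unlike azide, it does not immobilize worms by blocking respiration.

Finally, an unchanged value could mean that the assay was unresponsive. FCCP tests that directly. If FCCP lowers the signal and BAM15 does not, the finding applies to this dose and exposure, whether the cause is limited entry or limited potency. Coding and repetition over three days provide reasonable protection against selection bias and an unusual batch.

None of these routes is likely enough to justify altering the protocol. With fairly high confidence, the experiment should be run as written.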